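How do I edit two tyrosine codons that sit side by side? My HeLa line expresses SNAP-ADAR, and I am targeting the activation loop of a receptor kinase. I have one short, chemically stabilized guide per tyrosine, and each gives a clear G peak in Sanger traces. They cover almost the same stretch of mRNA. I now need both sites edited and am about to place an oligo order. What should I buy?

You probably need no new targeting design. Put both existing guides into one transfection mix, each at its validated dose. Such guides seem to edit and then let go, so overlap need not cause competition, and a dual-site guide would mean validating from scratch. The evidence is limited, so compare the pair with each guide plus a non-overlapping, enzyme-recruiting guide at the same total dose. Read each site as G/(A+G). Stagger or redesign only if editing drops specifically with the overlapping partner. If any partner lowers it, titrate the dose.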